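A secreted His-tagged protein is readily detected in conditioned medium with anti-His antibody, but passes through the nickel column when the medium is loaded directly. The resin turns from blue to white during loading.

The medium is stripping the nickel off your column, which is why it turns white. Many serum-free insect and mammalian media contain chelators and other metal-binding components that do this. The anti-His signal suggests that your tag is intact.

1. Save the flow-through at 4 °C, since your protein should be recoverable from it.

2. Exchange it into 20 mM sodium phosphate, 300 mM NaCl, pH 7.5 to 8. Dialyze against at least 20 volumes with two changes or, for large volumes, concentrate tenfold by tangential flow and diafilter with five to seven volumes. Filter before loading.

3. Recharge the column. Strip it with 50 mM EDTA, rinse thoroughly with water, apply 100 mM nickel sulfate, then rinse and equilibrate.

4. Reload with no more than 10 mM imidazole, wash with 20 to 30 mM, and elute with 250 to 300 mM.

Try a few milliliters first. The resin should stay blue and the anti-His signal should move to the eluate. If it stays blue but still binds poorly, omit imidazole from the load and batch-bind for two hours.

For routine preps, a stripping-resistant resin such as Ni Sepharose excel lets you load clarified medium directly. With insect medium, avoid simply raising the pH and loading, because this often produces a precipitate and leaves the chelators behind.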